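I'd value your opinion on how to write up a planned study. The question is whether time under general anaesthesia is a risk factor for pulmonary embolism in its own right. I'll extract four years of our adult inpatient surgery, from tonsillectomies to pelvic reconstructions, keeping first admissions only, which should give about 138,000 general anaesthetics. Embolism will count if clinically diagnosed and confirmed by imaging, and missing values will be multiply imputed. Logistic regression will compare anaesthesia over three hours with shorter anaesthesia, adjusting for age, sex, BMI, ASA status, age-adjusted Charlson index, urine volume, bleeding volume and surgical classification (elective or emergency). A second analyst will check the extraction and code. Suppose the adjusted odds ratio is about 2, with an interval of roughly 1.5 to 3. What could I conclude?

Let's imagine the code checks out, yet duration itself does nothing. How could we still get 2? Longer cases may involve sicker patients, but age, BMI, ASA and Charlson capture much of that, so the remainder probably wouldn't double the odds.

Now we put tonsillectomy on one side of the board and pelvic reconstruction on the other. They differ enormously in venous injury, subsequent immobility and the likelihood of being scanned. Which variable tells our model that? Surgical classification only means elective or emergency, and bleeding and urine volumes are weak proxies. Duration therefore stands in for the operation.

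Is that enough? If high-risk procedures carry five times the risk and make up, illustratively, 45% of long cases and 10% of short ones, we get 2.8 divided by 1.4, or 2, with no duration effect. Those differences are quite plausible here, and 138,000 records only tighten the interval around the bias.

We could conclude that anaesthesia over three hours marks patients with about twice the adjusted odds of diagnosed embolism, but not that it is a risk factor in its own right. We should extract procedure codes and compare durations within procedures, expecting the estimate to shrink. Even then, anaesthetic time remains entangled with operative time and difficulty.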